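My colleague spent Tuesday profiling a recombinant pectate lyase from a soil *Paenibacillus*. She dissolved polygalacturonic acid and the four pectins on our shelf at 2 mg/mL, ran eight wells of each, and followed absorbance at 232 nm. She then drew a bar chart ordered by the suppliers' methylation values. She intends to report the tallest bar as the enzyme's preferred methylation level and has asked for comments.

The chart shows which bottle reacts fastest under one condition, but it cannot yet credit methylation.

The largest gap is polymer size. Shorter pectins often give higher lyase rates, sometimes enough to dominate a comparison. That association does not hold for every enzyme, so she needs to examine it here. She should run each stock on a size-exclusion column calibrated with pullulan, record number-average molecular weight, and watch for broad or low-mass peaks. Labels can be wrong, so she should also saponify each stock and calculate methylation from the molar ratio of methanol to galacturonic acid. Forty wells still represent five substrates. She should therefore restrict comparisons to similarly sized products, or collect about fifteen before attempting statistical adjustment.

The other gap is the single, high concentration. Near saturation, rates reflect Vmax, whereas methylation often shows itself mostly in Km. I recommend titrating three long, size-matched pectins, around 0, 55 and 80% methylated, between 0.01 and 2 mg/mL. She should fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km, giving only the initial slope for curves that never approach a plateau.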